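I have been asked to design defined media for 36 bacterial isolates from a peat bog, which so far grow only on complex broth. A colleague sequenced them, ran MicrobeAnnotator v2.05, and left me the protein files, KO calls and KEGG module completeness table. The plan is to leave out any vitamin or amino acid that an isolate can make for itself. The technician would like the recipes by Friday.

Some KOfam profiles were built from so few sequences that they have no bit score threshold, and this version of MicrobeAnnotator accepts any hit to them, however poor its score or e-value. One such hit could fill the gap in a vitamin pathway, and I would then omit something the isolate needs. Keeping only KOfam calls would not protect me, because these are KOfam calls.

My most important job is therefore to open the ko_list file from the release my colleague used, list every KO without a numeric threshold, and delete those KOs from all 36 isolates.

If a recipe hinges on one of them, I will score its profile against the sequences it was built from and restore only hits that reach the lowest of those scores. An e-value filter alone could let in superfamily relatives that do other jobs. Where I cannot rescore, I will mark the module as unassessed and keep the nutrient in the medium. For the remaining profiles, I will keep hits that meet their thresholds.

Bog organisms may be distant from the references, so real enzymes could fall short of those thresholds. I need the unfiltered search results, even if that means searching again. For each unannotated protein, I will gather hits with an e-value of at most 1e-5 and a bit score of at least half the threshold, and assign a KO only if they all name the same one. Then I will recalculate completeness from each protein's accepted hit with the lowest e-value.

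Before writing recipes, I will compare the tables before and after each change and trace any short module that is oddly complete across unrelated isolates. The rescue rule has only computational support, and a rescued enzyme might use a related substrate. Any call that decides an omission therefore gets a look at its alignment, conserved domains and neighboring genes.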